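Preparing living cells can provoke behaviour that is then recorded as their own.

Cultured astrocytes with the APOE3 variant give smaller calcium peaks than APOE4 cells in serum. Routine washing into saline lifts them to the same height, probably through lipoprotein loss. The equality is made at the bench.

Cotton seedlings given reporter genes by bacteria activate wound genes. A gentler strain lessens this without abolishing it, so untreated seedlings are needed for comparison.

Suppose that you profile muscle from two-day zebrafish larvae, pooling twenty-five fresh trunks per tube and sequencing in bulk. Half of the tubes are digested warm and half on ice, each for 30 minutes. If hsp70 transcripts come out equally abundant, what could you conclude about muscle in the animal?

Neither sample escapes handling, so both may carry its imprint.

| System | Provocation | Seemingly safe choice | What reads high |
|---|---|---|---|
| Astrocytes | Serum removal | Plain saline | APOE3 peaks |
| Cotton | Infection | Gentler strain | Wound RNA |
| Larvae | Dissociation | Ice | Stress RNA |

Accepting the match risks overstating native hsp70. Cold dampens transcription, but dissociating larvae still express heat shock genes and a separate cold-induced set. Report the transcripts' source as undetermined.

Unlike serum removal, dissociation can't be omitted if you need separated cells, so tag what is made during it. Add 10 mM 4-thiouridine, alkylate with iodoacetamide, and count T-to-C conversions above an unlabeled background. Compare with intact larvae labeled for 30 minutes. Heavy labeling in both suggests fast turnover, while heavy labeling in digests alone indicates induction.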